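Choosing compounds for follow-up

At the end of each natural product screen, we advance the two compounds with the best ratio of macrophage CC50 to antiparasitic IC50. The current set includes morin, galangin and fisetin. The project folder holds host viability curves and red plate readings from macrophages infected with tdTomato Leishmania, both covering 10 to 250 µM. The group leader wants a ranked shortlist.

1. Hold the ranking. These flavonol aglycones can add red light that outlasts washing and blanking, inflating IC50s and distorting selectivity.
2. Treat infected slide cultures, stain with Diff-Quik, and count amastigotes across 200–500 macrophages each, because counts ignore that light.
3. Score percent infected × mean amastigotes per infected cell, capturing both extent and intensity. Fit 100 × (1 − treated score/vehicle score) for each IC50.
4. Rank by CC50 over counted IC50. Admit fluorescence values only from doses shown to be interference-free in treated, uninfected cells, or brightness may decide the shortlist.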